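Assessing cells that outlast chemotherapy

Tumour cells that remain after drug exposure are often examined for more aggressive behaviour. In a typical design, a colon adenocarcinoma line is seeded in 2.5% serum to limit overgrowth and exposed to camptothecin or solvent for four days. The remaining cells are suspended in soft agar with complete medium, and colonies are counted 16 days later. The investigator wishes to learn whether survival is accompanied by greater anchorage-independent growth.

This design requires two untreated controls. One shares the reduced serum of the treated culture and reveals the drug's effect under that condition. The other is grown in full serum and establishes the line's existing ability. They can differ greatly, because several days of serum restriction may all but eliminate colony formation, even in agar made with complete medium. Used alone, the first control can overstate a gain and the second can conceal a drug effect.

Maintain the assigned serum from seeding to harvest, and include a full-serum drug arm where possible. Collect all cultures identically, then embed equal viable numbers in triplicate. Efficiency is the colony count divided by viable cells plated. Within each serum level, subtract untreated from treated efficiency, as ratios are unreliable when controls approach zero.

Growth of the full-serum control validates the assay. Survivors that surpass only the restricted control may have retained or recovered an existing capacity, whereas increases at both levels support a broader gain.

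How widely this suppression occurs is unknown. Where a pilot finds that untreated cells perform equally after either preculture, the serum-matched pair is adequate.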